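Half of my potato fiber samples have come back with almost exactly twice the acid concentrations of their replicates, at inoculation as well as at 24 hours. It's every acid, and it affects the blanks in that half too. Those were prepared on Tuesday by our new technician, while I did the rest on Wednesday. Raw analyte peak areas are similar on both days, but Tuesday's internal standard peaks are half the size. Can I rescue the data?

Yes, very likely. Tuesday's samples almost certainly received half the intended internal standard. Concentrations are calculated from the ratio of analyte to standard, so that doubles every acid, blanks included, while leaving the raw analyte areas unchanged.

Confirm it before correcting anything:

- Compare both days' internal standard areas with those of your calibration standards. Wednesday's should match. If Tuesday's match instead, your batch got a double dose and is the one to correct.
- Ask the technician to walk you through the stock, dilution and pipette setting. A weaker stock or half the volume would each explain it.
- Prepare a few retained samples from each day with fresh standard. Reinjecting the old vials would only reproduce the error.

Then enter the amount of standard actually added and reprocess, which should halve Tuesday's values. Do this before subtracting blanks, and allow for any change in final vial volume. If calibrators were also prepared on Tuesday, check which stock they received.

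If you cannot establish what was added, quantify both days from raw areas against external standards, provided injections were consistent, or prepare the retained samples again. Keep the original results with a note of the correction. For future runs, flag any internal standard area more than about 20% from the calibrator average.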